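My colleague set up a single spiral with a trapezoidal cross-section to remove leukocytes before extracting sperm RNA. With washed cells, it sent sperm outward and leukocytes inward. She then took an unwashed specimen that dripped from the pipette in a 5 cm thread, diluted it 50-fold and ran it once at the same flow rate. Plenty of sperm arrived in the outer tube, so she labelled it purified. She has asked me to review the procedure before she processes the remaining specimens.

That tube may still hold most of the leukocytes. In viscous, unwashed semen, the stream of large particles can move to the sperm outlet while the sperm stay in their usual place. Good recovery therefore does not show separation. The suspected cause is gel-like material that survives dilution and gathers at the inner wall, which a viscosity estimated from the dilution factor would miss.

She needs repeated passes. The first one or two mainly condition the fluid, and only the later ones purify it. I recommend these steps.

1. Grade each liquefied specimen by thread length. Up to 2 cm is low viscosity, 2-4 cm is intermediate, and over 4 cm is high. Expect interference in both upper grades.
2. Dilute about 50-fold. In test runs, add fluorescent 10-µm beads to represent leukocytes and 6-µm beads to trace sperm.
3. Plan the volume. Each pass roughly halves it if the outlets split evenly, so 50 mL ends near 3 mL after four. The final volume must exceed the dead volume, which parallel chips would increase.
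4. Keep the washed-cell flow rate. Recirculate the outer output and discard the inner output, starting with four passes. Do not give up because the first two remove little.
5. Count beads and sperm after every pass, and image the channel to confirm that the large beads return inward.
6. Calculate cumulative carryover as c1 × c2 × … × cn, where each c is the fraction of large beads retained in that pass. Measure each one, since c should drop sharply once focusing recovers.
7. Stop at the target purity. If focusing never recovers, dilute further or prewash.

The evidence is limited and relies on beads in a different channel design, so she should confirm removal with real leukocytes. The procedure does not select motile or viable sperm.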